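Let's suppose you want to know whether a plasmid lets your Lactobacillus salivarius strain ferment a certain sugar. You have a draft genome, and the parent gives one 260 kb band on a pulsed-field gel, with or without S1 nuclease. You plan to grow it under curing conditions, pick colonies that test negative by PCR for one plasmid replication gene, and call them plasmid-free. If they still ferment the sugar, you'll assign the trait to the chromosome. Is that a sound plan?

You could end up crediting the chromosome with a trait from a plasmid you never counted. In this species, one plasmid can run into the gel untreated while a circle of about the same size sits in the well. Add S1, the circle opens, and both occupy one band. Cure the first, and your PCR can turn negative with the circle still there.

So begin with the parent. Search its unplaced contigs for candidate replicons, make a unique probe for each, and check that they don't cross-hybridize. Load the two lanes equally, and leave the wells on when you blot. Does one signal move out of the well and onto another plasmid's band after S1? Then you have two plasmids to follow.

And don't call the visible one linear yet, because some circles band without S1. Cut it once, far from its putative ends. A circle gives you one full-length piece, and a linear plasmid gives you two shorter pieces.

Once the assembly and blots agree on the parent's replicons, test your colonies for every one. Use those that have lost them all as your plasmid-free strains.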